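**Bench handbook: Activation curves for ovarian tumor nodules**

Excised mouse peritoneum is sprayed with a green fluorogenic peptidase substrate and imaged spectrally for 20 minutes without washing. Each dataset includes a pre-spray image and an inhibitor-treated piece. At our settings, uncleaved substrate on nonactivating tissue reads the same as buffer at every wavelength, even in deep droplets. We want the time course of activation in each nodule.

Raw brightness would wrongly count autofluorescence as product, but routine unmixing handles that. Uncleaved substrate needs a separate component when it glows with its own spectrum. Ours is dark even when pooled, so one dye spectrum suffices.

1. Fit product, pre-spray tissue and stage spectra with nonnegative weights, because these account for the light present.
2. Sum each nodule's product signal, subtract its baseline and divide by area, so that different sizes are comparable.
3. Plot the curves beside the inhibitor control to confirm enzyme dependence.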